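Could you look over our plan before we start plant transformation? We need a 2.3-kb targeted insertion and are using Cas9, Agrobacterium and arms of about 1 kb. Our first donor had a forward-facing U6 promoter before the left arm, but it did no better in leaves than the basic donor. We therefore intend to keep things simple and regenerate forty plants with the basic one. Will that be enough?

Forty plants with the basic donor could easily give you nothing. Make one more construct first, because your leaf result applies only to U6 in that position and orientation. Moving it can turn no benefit into a severalfold gain.

Put U6 outside the right arm, pointing back toward the insert. Keep everything else matched, with guide sites flanking each complete donor module. Infiltrate this and your two existing designs using the same Cas9 and guides and an in-frame, intron-containing reporter. At two days, express each signal relative to the basic donor's. Do this independently at least three times and transform with the best. If you cannot screen, choose the right-end reverse design, bearing in mind that support for it is limited and your locus could prefer the other end.

Then size the regeneration. A 95% chance of at least one event at frequency p takes ln(0.05)/ln(1−p) plants, or about 100 if you assume 3%. Sequence both junctions of each candidate from outside the arms, and check full-length insertion and segregation in progeny.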